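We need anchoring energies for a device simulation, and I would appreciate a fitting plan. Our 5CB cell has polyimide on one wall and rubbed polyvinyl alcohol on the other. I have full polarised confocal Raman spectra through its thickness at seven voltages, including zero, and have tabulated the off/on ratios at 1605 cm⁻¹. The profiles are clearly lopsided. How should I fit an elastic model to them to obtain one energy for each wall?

Each tabulated ratio arises from two things multiplied together: molecular reorientation, and a signal change caused by the switched refractive index disturbing the focus. The second varies with depth and voltage, so your fit could mistake it for unequal anchoring.

Rebuild the table first. Divide each 1605 cm⁻¹ intensity by the 625 cm⁻¹ intensity in the same spectrum, having confirmed that this band ignores polarisation, then take off over on. Fit those values, allowing for reference noise and depth resolution. If the asymmetry disappears, these profiles do not support different energies.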